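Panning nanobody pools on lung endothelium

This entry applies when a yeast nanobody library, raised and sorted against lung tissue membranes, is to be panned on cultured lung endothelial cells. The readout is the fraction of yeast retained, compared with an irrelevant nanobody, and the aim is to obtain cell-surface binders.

1. Apply equal samples to decellularized target-cell matrix, cells and blocked empty wells, in triplicate, beside the irrelevant clone. Controls on cells alone miss matrix preference, which occurs with lamprey pools against brain microvessels and might extend to nanobodies.
2. Stain the washed matrix, because lost matrix gives false reassurance.
3. Pan directly only if matrix survived and cells alone beat both controls.
4. Otherwise, deplete matrix binders, a precaution not yet compared with direct panning. In every round, including the first, rock yeast on matrix for two hours at 4°C, transfer unbound yeast to cells, and log both recoveries.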